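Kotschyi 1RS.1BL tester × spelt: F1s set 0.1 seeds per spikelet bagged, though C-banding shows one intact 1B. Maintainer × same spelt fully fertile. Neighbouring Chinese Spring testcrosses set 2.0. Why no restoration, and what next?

Your spelt may well carry a working allele at Rf(multi), also called Rfv1, the main kotschyi restorer locus on 1BS. In this cytoplasm an F1 can be almost sterile, yet the same single 1BS can restore normally after one backcross. The cause is unknown, possibly genetic background, and recovery is not guaranteed, so backcross before judging the allele.

The fertile maintainer cross argues against ordinary hybrid sterility or trouble from the heterozygous translocation, and the Chinese Spring crosses show that one good restorer dose works in your conditions. Neither pins the failure on the spelt's 1BS. Three other explanations remain:

- The allele may really be non-restoring. C-banding shows that the arm is present, but not which allele it carries.
- The spelt may have a weak restorer that is inadequate in one dose. Fertility would then rise when its 1B becomes homozygous.
- Its restoration may depend on temperature. Spelt crosses often flower late, so compare heading dates with the controls, and repeat with staggered sowings if they differed.

I would take these steps next:

- Stain pollen from any remaining tillers with iodine and check anther dehiscence. Abnormal pollen in closed anthers confirms male sterility, while plentiful, normal, shed pollen points to bagging damage. Your 0.1 seeds could be slight leakiness or stray pollen.
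- Pollinate the F1 with the maintainer. Good set confirms female fertility and gives you the decisive population. Pollinate other ears with the spelt to test dosage if needed.
- Grow 40 to 60 plants from the maintainer backcross and use a 1BS marker or C-banding to find the half carrying the spelt 1B. Bag three ears each, with the tester, Chinese Spring testcrosses and maintainer × spelt alongside.

If those plants set about 2 seeds per spikelet, the restorer is functional. If they stay sterile, grow the spelt backcross, where fertility only in 1B homozygotes suggests a weak, dose dependent allele. Wide variation within a class suggests modifiers elsewhere. Call it non-restoring only if sterility survives further backcrosses and a second tester.

If you need a restorer now, use Chinese Spring or screen other spelts. Keep selfed seed of this one, though, because if sterility persists it could give you a maintainer without the rye arm. Check that under both cool and warm conditions before breeding from it.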